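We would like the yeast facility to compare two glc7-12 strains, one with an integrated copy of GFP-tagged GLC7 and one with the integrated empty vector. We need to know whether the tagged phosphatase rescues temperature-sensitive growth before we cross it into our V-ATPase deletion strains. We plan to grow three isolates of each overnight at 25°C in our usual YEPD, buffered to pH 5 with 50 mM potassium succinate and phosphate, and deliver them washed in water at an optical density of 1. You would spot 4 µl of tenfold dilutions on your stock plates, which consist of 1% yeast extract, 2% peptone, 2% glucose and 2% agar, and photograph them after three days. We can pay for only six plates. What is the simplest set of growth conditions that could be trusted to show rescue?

What would rescue look like? I would expect both strains to grow at 25°C and only the tagged strain to grow well at 37°C. The question is whether anything else could produce that pattern, or conceal it.

Does it matter that the stock plates are unbuffered? Medium at pH 5 helps V-ATPase mutants, but these strains do not yet carry those deletions. I see no need for it here, and both strains undergo the same change of medium.

Could the medium hide rescue by letting the mutant grow when hot? Salt or osmotic support can relieve some glc7 defects, so I might wonder about the potassium buffer. However, the cells are washed in water and the stock recipe has no added salt or sorbitol. The empty vector strain would also expose any leakiness directly.

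Could something other than the tagged phosphatase improve growth? The empty vector controls for the marker and backbone. A revertant or suppressor could explain one isolate, but hardly all three tagged isolates and none of the controls, assuming they are independent transformants. Unequal loading or poor viability would show at 25°C, and putting both strains on each plate removes differences between plates.

Do I need a wild-type strain? I would need one to claim that rescue is complete, but the decision before the cross is whether the fusion restores growth, and these two strains answer that. Growth would not prove that every Glc7 function survives tagging.

Is one restrictive temperature enough? A partly functional fusion might work at 34°C and fail at 37°C, but that would only qualify a negative result. It would not undermine a positive one.

What would I order, then? I would use the stock plates as proposed, three at 25°C and three at 37°C, with each pair of plates carrying dilutions of one tagged isolate beside one empty vector isolate, photographed at three days. I expect similar growth at 25°C and an advantage of several dilution steps for the tagged strain at 37°C. I am fairly confident of rescue, and more confident that this test will show it if it occurs.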